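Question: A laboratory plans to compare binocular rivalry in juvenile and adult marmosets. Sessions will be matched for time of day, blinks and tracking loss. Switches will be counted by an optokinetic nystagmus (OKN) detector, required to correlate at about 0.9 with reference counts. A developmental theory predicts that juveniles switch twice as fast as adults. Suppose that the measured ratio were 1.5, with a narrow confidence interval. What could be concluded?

Model answer: The obvious concern is that restless juveniles give poorer recordings, but blinks and tracking loss are matched.

What remains is that a numerical prediction is being tested on a scale validated only by correlation, which is blind to both offset and gain. A counter acquires an offset if it registers false events at a steady rate, and a gain below one if it misses a fraction of real events. With such an offset, ratios move towards one, however precisely they are measured.

Here the detector may pad the adults' totals while trimming the juveniles'. If, for example, it caught 60% of switches and added three per minute, true rates of 5 and 10 would read as 6 and 9. The laboratory would obtain exactly 1.5 and reject a correct theory.

Human OKN rates tend to be too high in slow switchers and too low in fast ones, even at correlations near 0.9, probably through these errors. Support is limited, and the extension to marmosets needs testing. The result would therefore indicate that juveniles switch faster, possibly by more than measured, and would not exclude a doubling.

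To decide, the laboratory should show both ages physical motion reversals spanning the expected rates. Regressing detected on known rate gives the detected fraction, h, as slope and the false rate, f, as intercept. If both ages share these, the corrected ratio is (juvenile − f)/(adult − f). If not, each rate needs its own correction, (measured − f)/h. Animals should be bootstrapped through both calibration and comparison, and that interval compared with two.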